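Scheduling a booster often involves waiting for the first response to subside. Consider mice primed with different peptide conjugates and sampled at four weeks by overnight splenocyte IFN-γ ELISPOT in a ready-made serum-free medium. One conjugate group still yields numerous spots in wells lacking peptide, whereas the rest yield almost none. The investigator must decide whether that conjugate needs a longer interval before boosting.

Most investigators would postpone the boost, assuming the cells were still active. Yet the medium itself can stimulate cells primed by one immunogen while leaving other groups quiet. Before rescheduling, divide every animal's cells between that medium and base RPMI without serum or added protein, which supports splenocyte recall for 24 hours. Include wells with matching, irrelevant and no peptide. If background disappears only in RPMI and recall remains, it was medium-dependent and gives no reason to delay. Use RPMI thereafter. How often this happens is unknown, so the direct comparison matters.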